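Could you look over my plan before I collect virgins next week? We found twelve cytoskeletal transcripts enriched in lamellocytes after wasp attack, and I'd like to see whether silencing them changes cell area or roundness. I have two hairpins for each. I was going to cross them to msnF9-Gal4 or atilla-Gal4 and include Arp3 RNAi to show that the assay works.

I would change the driver and the control before you start.

First, order Tep4-Gal4, Bloomington 76750. People file it under progenitors, yet it also works in lamellocytes and is stronger there than atilla-Gal4. Both of your drivers come on only as the cells differentiate, which may leave enough protein to conceal a phenotype.

Second, replace Arp3 with frl, Rac2 or Cdc42 RNAi, any of which turns lamellocytes stellate. Removing Arp2/3 or WAVE does not deform them, so a working assay would appear broken. Add luciferase RNAi as your baseline.

Rear at 25°C and bleed infested third instars, avoiding prepupae. Give the cells an hour on glass coated with 0.5 mg/ml concanavalin A, then fix and label with phalloidin and anti-Atilla. Score area, dorsal ruffles and 4π × area / perimeter².

My driver preference comes from reporter intensity, so verify knockdown with antibodies where you can. Lamellocytes should lose most of the signal while plasmatocytes in the same field retain it. Keep msnF9-Gal4 for retesting any gene whose knockdown reduces lamellocyte numbers.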